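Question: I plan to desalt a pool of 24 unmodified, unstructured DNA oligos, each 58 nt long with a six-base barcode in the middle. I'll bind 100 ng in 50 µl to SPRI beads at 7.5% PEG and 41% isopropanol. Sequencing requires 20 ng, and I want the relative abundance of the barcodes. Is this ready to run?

Best answer: You will throw away a supernatant and then describe the original pool from what remains. That misleads when the things being counted differ in whatever governs their retention.

On these beads, the governing property is length. Your conditions keep about 80% of a 58-mer but only about a tenth of a 37-mer, so a pool containing both would come out badly skewed. Your barcodes, however, all sit in strands of the same length. Size selection has no difference to act on, and the modest loss should be shared among them. You can also expect roughly 80 ng back, four times what you need.

Go ahead as written. Add 87 µl of bead suspension (20% PEG, 2.5 M NaCl) and 95 µl of isopropanol to your sample, then wash, elute and sequence as usual.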